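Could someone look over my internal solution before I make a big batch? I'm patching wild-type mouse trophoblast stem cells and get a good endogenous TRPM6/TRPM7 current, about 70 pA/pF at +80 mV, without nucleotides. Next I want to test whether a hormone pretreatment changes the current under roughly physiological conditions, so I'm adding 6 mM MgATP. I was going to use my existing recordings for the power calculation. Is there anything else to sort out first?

Expect that solution to leave only about a quarter of your current, and hold off on the power calculation. You may have read that TRPM6/TRPM7 heteromers ignore MgATP, but that applies to overexpression. In your cell type, native TRPM6 merely moves the IC50 from about 1.5 to 3.2 mM. The cause of the discrepancy is unresolved, although a mixture of homomers and heteromers could explain it.

1. Predict the plateau with I = I0 / (1 + ([MgATP]/IC50)^h), using your nucleotide-free amplitude as I0, an IC50 of 3.2 mM and h of 1.8. Assuming complete block at saturation, you keep about 70% at 2 mM, 50% at 3 mM and 30% at 5 mM. At 6 mM, you would have around 17 pA/pF.

2. Choose the concentration for your question. Cytosolic levels are roughly 2–7 mM, so 3 mM would still be physiological and would give about twice the signal of your proposed recipe. If you only need to supply kinases, start at 1–2 mM and verify signalling with a positive control.

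3. Match free Mg2+ between solutions. It is a separate inhibitor, with an IC50 of about 0.6–0.7 mM, and matching it won't remove the effect of MgATP.

4. Interleave nucleotide-free and candidate solutions in a pilot. Measure at +80 mV after full development, around 400 seconds, because external divalents leave very little inward current. My percentages come from a fitted curve and may shift at your free Mg2+. If your ratio disagrees, titrate MgATP and fit your own.

5. Calculate cell numbers from the amplitude and variance in the solution you finally choose. Leak and noise won't shrink along with the current, so your existing recordings can overstate power.

6. Confirm outward rectification and suppression by high internal Mg2+. Don't take a drop with MgATP as evidence that your cells have lost TRPM6.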